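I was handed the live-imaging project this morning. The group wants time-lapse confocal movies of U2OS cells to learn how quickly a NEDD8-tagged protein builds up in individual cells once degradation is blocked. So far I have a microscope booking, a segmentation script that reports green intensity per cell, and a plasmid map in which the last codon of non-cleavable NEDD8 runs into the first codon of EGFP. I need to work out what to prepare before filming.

Nothing separates NEDD8 from EGFP's N-terminus. That fusion is nearly dark in mammalian cells, so my movies would miss most of the buildup, just as a cytometer would. I'll insert eight spacer residues, which should recover the light and keep turnover fast. I can't assume that the fix carries over to U2OS, so I'll image and blot matched wells with and without ubiquitin E1 inhibition, then divide the increase in cell fluorescence by the increase in band intensity. If that falls severalfold below a trusted destabilized GFP measured alongside, I'll redesign the spacer before filming.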